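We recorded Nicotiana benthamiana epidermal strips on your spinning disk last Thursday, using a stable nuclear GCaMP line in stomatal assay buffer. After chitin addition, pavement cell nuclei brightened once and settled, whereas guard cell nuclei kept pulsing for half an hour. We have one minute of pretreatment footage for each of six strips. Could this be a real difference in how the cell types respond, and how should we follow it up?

It could be, but these recordings can't establish it. Guard cells in strips often pulse spontaneously in stomatal buffer, usually minutes apart, so one minute of baseline could easily miss that. My bet is that the pavement cell transient is a chitin response and at least some of the guard cell pulsing was already happening.

For the next session, I'd do the following:

- Rest the strips for two to three hours after peeling, then let them settle for 20 minutes after mounting.
- Record 30 minutes before and 40 minutes after addition, every five seconds at low laser power, since blue excitation itself stimulates guard cells. A short z-stack helps keep both sets of nuclei in view.
- Alternate chitin at your previous dose with identically delivered mock additions on sister strips. This is the key comparison, and also tests whether the pavement cells simply responded to the disturbance.
- Use at least five plants and treat those as your replicates. Compare each cell's peak rate and integrated ΔF/F before and after addition, then test whether the change relative to mock differs between cell types.
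- Check viability at the end with propidium iodide, since peeling damages pavement cells more readily and a dying cell can flash once and fall silent.

If guard cells pulse equally with mock, you're seeing background activity. Try omitting added CaCl₂ during recording, with KCl at about 50 mM. Even 20 µM CaCl₂ can drive nuclear pulses in Arabidopsis guard cells, though your species and sensor may differ, so compare strips with and without it. Switch only about five minutes before addition and check that pavement cells still respond, since chitin signalling needs external calcium. If chitin starts sustained pulsing in quiet guard cells, or increases it beyond mock, the difference is probably real. Confirm it in leaf discs rested overnight, then test receptor dependence by silencing CERK1.

Meanwhile, align Thursday's traces to the moment of addition. A synchronised first peak across separate stomata would suggest a triggered response, while scattered peaks at a steady rate would favour spontaneous activity.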